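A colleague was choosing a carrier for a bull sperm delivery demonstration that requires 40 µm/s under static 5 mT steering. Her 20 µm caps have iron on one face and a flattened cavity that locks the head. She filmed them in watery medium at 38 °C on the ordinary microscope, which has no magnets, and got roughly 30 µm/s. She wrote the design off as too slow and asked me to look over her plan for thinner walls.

The speed of a capped sperm depends on how its head is restrained, and a steering field is one of those restraints. At 5 mT, expect about 1.6 times the field-free speed at much the same beat frequency. Each beat carries the cell farther, probably because resisting head yaw alters the waveform. Her working estimate should therefore be 48 µm/s, which makes the rejection premature.

She should keep the flattened cavity, since a locked head supports faster beating, and postpone the thinner walls. The factor has limited support, so she needs to film the existing design with the field off and on, for three seconds at about 500 frames per second. Positions smoothed over 0.1 seconds give speed v, and flagellar curvature gives frequency f. The gain should appear in v/f and reverse when the field is removed. Empty caps should not drift.

Because guided paths can be helical, I would accept or reject the design on its progress toward the target with the field on.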